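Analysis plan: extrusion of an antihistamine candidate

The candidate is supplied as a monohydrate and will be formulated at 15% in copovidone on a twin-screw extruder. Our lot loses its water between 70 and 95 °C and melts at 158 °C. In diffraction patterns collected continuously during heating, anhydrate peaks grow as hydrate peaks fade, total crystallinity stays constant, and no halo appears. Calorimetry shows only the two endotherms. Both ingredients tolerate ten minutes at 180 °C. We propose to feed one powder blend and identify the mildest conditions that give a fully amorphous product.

A single blend can be a poor choice when a hydrate becomes briefly disordered on losing water. Such a drug may recrystallize before the polymer is fluid enough to take it up. The remedy is then to melt the polymer and plasticizer upstream, cool the melt, and feed the hydrate separately just before intensive kneading.

This lot passes directly from one crystal form to another, as shown by its constant crystallinity and supported by the absence of an exotherm. It offers no disordered stage to capture. We will therefore use the single blend and rely on heat and mixing to dissolve the anhydrate.

1. We will measure the water content of both ingredients. Hydrate mass will equal dry batch mass × 0.15 / (1 − hydrate water fraction), with copovidone making up the remaining dry mass.

2. We will blend the powders, confirm uniformity by assay, and feed them at the main throat. The screw will include two kneading blocks, with a downstream vent to remove water.

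3. We will run the mixing zones at 170, 160, 150 and 140 °C, holding feed rate and screw speed constant and stopping if torque nears its limit.

4. Once torque and pressure are steady at each setting, we will record the actual melt temperature and collect three samples several minutes apart.

5. We will examine every sample by diffraction, calorimetry and polarized light microscopy. Crystals seen under the microscope will count as a failure even if the other methods detect none. Chromatography will establish drug content and degradation.

6. We will select the lowest temperature at which all samples are free of visible crystals and meet chemical specifications, then repeat that run with a fresh blend. If none passes, we will strengthen mixing or reduce loading.

7. We will test the selected product separately for residual water, dissolution and storage stability.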